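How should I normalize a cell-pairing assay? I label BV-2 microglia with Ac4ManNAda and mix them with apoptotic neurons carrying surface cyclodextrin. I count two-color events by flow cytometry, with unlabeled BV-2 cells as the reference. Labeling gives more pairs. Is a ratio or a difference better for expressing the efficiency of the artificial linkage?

Use a difference, but change the reference. From a single labeled BV-2 batch, calculate pairing with cyclodextrin neurons minus pairing with unmodified neurons. Also preblock some cyclodextrin neurons with amantadine, which should erase much of a true linkage effect.

Your present reference assumes that adamantane is passive. In RAW 264.7 macrophages, two days of 400 µM Ac4ManNAda is enough to increase the integrin CD11b and drive CD86 and F-actin to around the levels lipopolysaccharide produces, although nitric oxide is not induced. No cyclodextrin is required. Similarly activated microglia could grab more neurons on their own. Estimate that contribution as labeled minus unlabeled pairing with unmodified neurons.

This behavior is known from just one line, so test yours. Stain for those markers after separate treatments with vehicle, full reagent, lipopolysaccharide, the tag alone (amantadine or adamantanecarboxylic acid, up to 800 µM), and the sugar alone (fivefold ManNAc or dose-matched Ac4ManNAc). Normalize fluorescence to vehicle. Even partial activation by free tags, with none from the sugars, points to the adamantane cage.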